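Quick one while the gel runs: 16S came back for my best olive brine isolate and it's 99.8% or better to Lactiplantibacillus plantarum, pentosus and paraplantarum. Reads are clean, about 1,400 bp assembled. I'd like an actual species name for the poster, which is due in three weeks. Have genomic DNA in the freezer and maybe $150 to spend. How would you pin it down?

I'd run the recA multiplex PCR from Torriani, Felis and Dellaglio (2001, Applied and Environmental Microbiology). It was designed for exactly these three species, which 16S can't reliably separate however good the reads are.

It uses three species-specific forward primers and one shared reverse, giving about 318 bp for L. plantarum, 218 bp for L. pentosus and 107 bp for L. paraplantarum. Take the sequences, primer ratios and cycling conditions from the paper, use roughly 10 to 50 ng of your DNA, and run the products on 2% agarose with a 100 bp ladder. Include a water blank and a known strain if you can borrow one. Four oligos should cost around $30 to $50, so you could have a name within a week.

If you get two bands, restreak and test single colonies, since pentosus and plantarum often live together in olive brine. If it's still unclear, or you have no reference strain, amplify and Sanger sequence pheS in both directions for roughly another $40 and compare it with the three type strains. Avoid relying on the top BLAST hit, because database entries in this group are sometimes mislabelled. Ordering the pheS primers now saves a second wait.

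If this isolate is headed for a paper, consider spending the money on a nanopore genome instead, often $100 to $150, provided your DNA and deadline suit the provider. Average nucleotide identity above 95 to 96% to a type strain settles the species.

Should nothing arrive in time, "Lactiplantibacillus plantarum group" is accurate and fine for a poster.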